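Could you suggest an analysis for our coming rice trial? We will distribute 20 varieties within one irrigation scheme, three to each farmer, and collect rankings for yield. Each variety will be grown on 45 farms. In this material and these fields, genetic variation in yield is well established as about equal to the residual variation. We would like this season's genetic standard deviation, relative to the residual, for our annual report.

The standard two-stage Thurstonian analysis will serve you well. Rankings tend to give too low a genetic SD when that SD is around double the residual or greater and replicates are scarce. Your ratio is near one, and 45 farms per variety is comfortably past the 30 or so needed there. Your varieties will swap places often enough for the ranks to reveal the gaps between them.

Here is the plan.

1. Allocate the sets of three at random across your 300 farms, keeping replication equal and making sure that all varieties are linked through shared comparisons.
2. Fit a Thurstonian model with the residual SD fixed at one. Save the variety means and their sampling variances and covariances.
3. Fit a random-effects model to those means, weighting by their precision, to separate genetic variance from estimation error.
4. Take the square root of the genetic variance, which gives the genetic SD in residual units.

Keep the trial at its planned size, and report that estimate and its confidence interval without any correction.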